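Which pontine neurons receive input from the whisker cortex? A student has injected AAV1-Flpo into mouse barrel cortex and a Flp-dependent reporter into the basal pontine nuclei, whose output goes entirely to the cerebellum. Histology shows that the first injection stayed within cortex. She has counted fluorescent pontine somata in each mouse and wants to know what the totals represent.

Write the count as N = A + R + B, where A arises by anterograde transsynaptic spread, R by retrograde uptake, and B from reporter background.

R equals the number of reporter-bearing neurons with axons at the AAV1 injection site, multiplied by their chance of retrograde labeling. In reciprocal circuits, this term must be assessed by comparing labeled somata with the distributions of anterogradely labeled terminals and a conventional retrograde tracer. It need not be large: AAV1-Flpo in the rat external globus pallidus at 7 × 10^12 vg/mL seems to label mainly striatal recipients despite a massive reverse projection.

Here, pontine axons go to the cerebellum, so none reaches the cortical injection. The first factor is zero, which gives R = 0 and A = N − B. No comparison of distributions is needed.

She should estimate B from matched reporter-only animals, a sensible check because AAV1 tracing performs unevenly across labs. She can then summarize by mouse and report putative cortical recipients as usual, reserving proof of individual connections for optogenetic recording.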